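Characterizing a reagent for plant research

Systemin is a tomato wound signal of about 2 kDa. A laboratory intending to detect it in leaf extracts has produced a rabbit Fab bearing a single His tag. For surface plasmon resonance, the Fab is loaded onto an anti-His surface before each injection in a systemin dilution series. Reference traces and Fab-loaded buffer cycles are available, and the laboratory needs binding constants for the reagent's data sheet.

Subtract both controls, then inspect the curves before choosing a model. Sagging association or negative tails that worsen with concentration, without binding to the reference, suggest that antigen is releasing Fab. Antigen-free blanks cannot correct this, and each departing Fab weighs as much as 25 systemin molecules. Global 1:1 fitting suits curves without these signs, but otherwise distorts both rates. Treat affected curves as follows.

1. Trim association before the downturn and fit R = Req × (1 − exp(−kobs × t)).
2. Obtain ka as the slope of kobs against molar concentration.
3. Fit dissociation, timed from the injection's end, to R = A × exp(−kd × t) + offset, permitting negative offsets.
4. Calculate KD = kd/ka.

This correction is approximate and rests on limited evidence. Confirm that the kobs plot is straight, its intercept is near kd, and kd does not climb with concentration. If residuals curve, or estimates change with different windows or without the top concentration, repeat using biotin capture. State the format, capture method and exclusions on the data sheet.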